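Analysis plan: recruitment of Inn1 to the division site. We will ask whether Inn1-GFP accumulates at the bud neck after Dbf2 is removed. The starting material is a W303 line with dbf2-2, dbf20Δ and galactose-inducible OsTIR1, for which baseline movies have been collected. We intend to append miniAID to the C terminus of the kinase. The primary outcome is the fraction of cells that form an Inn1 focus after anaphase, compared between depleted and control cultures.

Construction. All lines will receive sequence-verified CDC14-TAB6-1 before tagging. Without it, the sole, weakened kinase cannot sustain life when fused to either one or three miniAID repeats, even in the absence of inducers. Colonies from direct tagging would thus be suspect and will not be analysed. This dominant allele partly relieves the requirement for Dbf2 in Cdc14 release, permitting recovery of 3×miniAID integrants at 25°C.

Eligibility. Clones must retain the dbf2-2 mutations and grow at 30°C on YPD and on raffinose-galactose medium, but fail when that medium contains 0.2 mM auxin. Their untagged parent must grow on all three.

Timing. Immunoblots at 30°C will set the imaging window, since halted growth does not demonstrate complete depletion.

Comparison. For each independent clone, we will subtract the focus-positive fraction in the identically induced, stage-matched, untagged CDC14-TAB6-1 parent from its own. Budding, DNA content and lysis will be recorded because depleted cells may rebud instead of arresting uniformly. Conclusions will apply to cells with relaxed Cdc14 anchoring.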